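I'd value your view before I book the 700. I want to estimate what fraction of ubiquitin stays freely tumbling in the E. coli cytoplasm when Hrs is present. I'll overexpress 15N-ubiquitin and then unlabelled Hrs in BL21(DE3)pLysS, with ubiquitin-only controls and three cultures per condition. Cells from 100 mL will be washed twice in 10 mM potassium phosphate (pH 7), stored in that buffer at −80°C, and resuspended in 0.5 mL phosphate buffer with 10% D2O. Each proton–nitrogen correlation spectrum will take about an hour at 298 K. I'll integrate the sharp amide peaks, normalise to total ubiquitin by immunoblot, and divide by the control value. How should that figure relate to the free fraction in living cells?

I keep coming back to the freezing step. Cells carrying pLysS contain T7 lysozyme, and freeze-thaw damage lets it reach the cell wall, which is a standard way to lyse this strain. In dilute phosphate without cryoprotectant, I would expect extensive lysis before acquisition starts.

Could a little leakage be tolerable? Released ubiquitin tumbles quickly and gives sharper peaks than cytoplasmic ubiquitin, so even a minority could dominate, and here it may be most of the protein. The immunoblot counts both pools. Dividing by the control cannot rescue this, because lysis changes the concentrations, crowding and competing interactions that govern weak Hrs binding.

I therefore expect your figure to describe ubiquitin in a lysate with damaged cells. Dilution would probably favour dissociation and overstate the free fraction relative to control, but I see no reliable conversion to living cells.

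Before booking, I would switch to freshly harvested, unfrozen cells in an osmotically supportive buffer, preferably without pLysS. Check viability, then gently pellet each sample after acquisition and record the supernatant, which should show negligible ubiquitin signal. Even then, the ratio measures NMR-visible ubiquitin relative to control, and is an absolute free fraction only if control ubiquitin is essentially all visible.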